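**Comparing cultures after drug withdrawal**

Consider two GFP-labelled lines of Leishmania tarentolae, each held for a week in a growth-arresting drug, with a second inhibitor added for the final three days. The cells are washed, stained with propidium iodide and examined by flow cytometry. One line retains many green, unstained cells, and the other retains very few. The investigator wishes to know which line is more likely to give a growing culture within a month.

Choosing the better-staining line could reverse the true order. Quiescent cells may keep intact membranes and GFP yet never divide again, while a few competent cells can repopulate a flask.

Measure recovery directly for every line and schedule, including controls given only the first drug. Wash independent cultures, inspect them weekly for motile, multiplying cells, and confirm positives by passage. Calculate p = cultures regrown by the deadline / cultures followed, attach a binomial interval, and compare the lines on p. Keep negative cultures longer, and report them as showing no regrowth by the stated day.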